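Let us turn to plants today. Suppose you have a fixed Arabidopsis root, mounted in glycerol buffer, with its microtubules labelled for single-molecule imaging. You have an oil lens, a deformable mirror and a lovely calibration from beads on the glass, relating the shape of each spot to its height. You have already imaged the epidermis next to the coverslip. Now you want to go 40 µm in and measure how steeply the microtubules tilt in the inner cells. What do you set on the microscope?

Most of you will say that we correct the aberrations and put back the same astigmatism. But think about what the mirror leaves behind. Even this small index mismatch builds up higher-order spherical aberration, and that rounds off our ellipses. Your software reads a round spot as being near focus, so a steep microtubule comes out looking shallow. Could you just recalibrate? You would fix the scale, but dividing noisy widths by a small slope still gives poor heights.

So we turn the astigmatism up as we descend, and we let a simulation tell us how far. Compute the point spread function at 40 µm for your objective and buffer. Refocus it, take out only the modes your mirror corrects, and try a range of amplitudes. Keep the one whose width difference against z follows your bead curve. Repeat for every depth you need, and add the chosen amplitude after correction.

Roots have cell walls that this simple model ignores, so check that known stage steps, scaled for focal shift, read back correctly.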